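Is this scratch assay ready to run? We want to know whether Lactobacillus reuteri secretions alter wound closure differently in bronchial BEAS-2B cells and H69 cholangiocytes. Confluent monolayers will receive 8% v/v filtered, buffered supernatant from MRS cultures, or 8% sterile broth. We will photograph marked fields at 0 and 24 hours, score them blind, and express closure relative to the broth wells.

Your readout depends on vigorous cells, yet both lines get a full day at a dose that nothing in the plan shows they can stand. Injury builds with concentration and time, and its consequences can resemble the very process being studied. When a viral vector makes a nerve pathway produce a lethal protein, for example, the protein appears to spread to other neurons, possibly just because dying terminals leak vector.

Here the source of injury is the broth, and the process it could imitate is slowed migration. MRS alone can halve the MTT viability signal of BEAS-2B at about 3% in 24 hours, whereas H69 needs about tenfold more. Confluent sheets may differ, but I suspect that your bronchial wounds would stay open because the cells were failing. You could report a tissue difference that isn't bacterial, or miss real repair activity, and dividing by equally sick controls would fix neither.

Run a pilot first. Expose confluent cultures of each line to pH-matched, uninoculated MRS for 24 hours, using your 8% and successive halvings down to 0.0625%. Read MTT against untreated wells and accept only doses that preserve about 90% of the signal. Be prepared for BEAS-2B to need less than 1%. Then do the scratches with supernatant and matched broth at a concentration that passes in both lines.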